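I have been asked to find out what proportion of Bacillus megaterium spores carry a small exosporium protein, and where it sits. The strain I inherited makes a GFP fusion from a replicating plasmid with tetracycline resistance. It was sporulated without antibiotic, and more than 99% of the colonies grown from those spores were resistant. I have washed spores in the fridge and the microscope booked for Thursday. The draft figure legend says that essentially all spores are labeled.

I can't support that legend with plates. Resistance tells me that a viable spore carried the marker. To glow, it also needed its mother cell to express the fusion, and the protein had to mature, assemble and stay attached. Plasmid strains can leave many spores dark even with retention this good. The cause is unsettled, so no segregation calculation will give me the number.

Since the question concerns a proportion, I should integrate one copy at a neutral locus, keeping the native promoter and ribosome binding site. I expect dimmer spores, but roughly nine in ten or more labeled. That expectation rests on exosporium proteins in one species, so I will check it.

For each strain, I'll choose a few hundred spores in brightfield and only then score fluorescence against untagged spores. With n scored, p = fluorescent spores / n, and the standard error is sqrt(p(1 − p)/n). I'll repeat this on independent preparations and describe patterns among labeled spores separately. Thursday's plasmid images can still show me roughly where the protein goes.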